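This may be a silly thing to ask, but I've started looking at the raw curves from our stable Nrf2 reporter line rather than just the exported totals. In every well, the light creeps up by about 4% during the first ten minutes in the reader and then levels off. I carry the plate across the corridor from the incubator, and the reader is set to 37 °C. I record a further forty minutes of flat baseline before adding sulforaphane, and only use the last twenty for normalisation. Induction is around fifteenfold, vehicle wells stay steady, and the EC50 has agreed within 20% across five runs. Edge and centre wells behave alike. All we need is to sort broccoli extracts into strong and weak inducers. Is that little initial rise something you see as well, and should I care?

A small rise like that is common in live-cell luciferase readings, and you don't need to do anything about it. Most likely the plate cools a little in the corridor and then warms back to 37 °C in the reader, and light output follows the temperature. If you add luciferin shortly beforehand, its equilibration into the cells could contribute too.

Your protocol already deals with either cause. The rise ends after ten minutes and your normalisation window starts at thirty, so you have twenty flat minutes to spare. It is also tiny beside a fifteenfold induction, and steady vehicle wells, matching edges and centres, and reproducible EC50s all say the assay is behaving well.

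Keep the same timing and carry on sorting the extracts, with vehicle and a sulforaphane reference on each plate so you can compare between days. I would only look again if the drift began running into those last twenty minutes of baseline.

For the extracts themselves, test three or four dilutions, because a strong one can be toxic at the top dose and look weak. Keep their preparation consistent too, since sulforaphane yield depends heavily on how much glucoraphanin the myrosinase converts.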